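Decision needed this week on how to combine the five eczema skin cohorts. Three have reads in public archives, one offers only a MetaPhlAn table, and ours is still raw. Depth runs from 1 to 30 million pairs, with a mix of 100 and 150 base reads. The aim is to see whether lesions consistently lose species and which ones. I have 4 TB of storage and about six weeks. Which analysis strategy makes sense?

I'd reprocess the four cohorts with reads through one MetaPhlAn 4 pipeline, estimate the lesion effect within each, and meta-analyse those effects. Pooling samples would confuse lesions with differences between laboratories. Use the fifth table as separate supporting evidence, and ask its authors now for reads or a rerun with your host filter and database version.

Use fastp, remove human reads against T2T-CHM13, and pin the software, settings and database. Mixed read lengths are tolerable because comparisons stay within cohorts. Depth matters more, since lesions often yield more human DNA and can falsely look species-poor. For richness, subsample non-human reads to equal depth within each cohort before profiling. Try 500,000 pairs, checking at 250,000 and 1 million where possible, and go lower if you would lose many patients.

Compare lesional with non-lesional skin, accounting for patient, body site and treatment, and keep healthy controls as a separate contrast. Combine log richness ratios and Shannon differences using random effects in metafor, with Hartung-Knapp intervals because cohorts are few. To identify species, run MaAsLin 3 on full-depth profiles with non-human depth as a covariate, since it separates prevalence from abundance. Define consistency beforehand, such as a pooled FDR below 0.1 and the same direction in three of four cohorts.

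A Staphylococcus aureus bloom can push other species below detection without removing them, so repeat the comparison at equal depth after excluding its reads. Check apparent losses against any blanks, too.

Stricter host filtering can sharply cut Sylph richness in host-rich samples by removing the reads behind rare calls, real or false. MetaPhlAn may behave differently, so pilot default Bowtie2 against --very-sensitive-local with mates unpaired. If richness shifts, check that the lesion effect holds under both.

Storage should suffice if you process in batches and keep only compressed non-human reads from the public cohorts. Allow one week for metadata and a pilot, two for processing, two for statistics and one spare.

Sylph is a good alternative if the pilot shows too few MetaPhlAn detections, though its taxonomy is harder to match to the fifth table. If computing falls behind, meta-analyse the published profiles where available and treat richness as provisional.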